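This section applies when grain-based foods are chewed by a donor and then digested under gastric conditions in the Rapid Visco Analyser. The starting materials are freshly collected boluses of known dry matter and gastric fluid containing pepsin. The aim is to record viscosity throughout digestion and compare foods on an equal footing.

1. Fit three vertical plastic baffles (1 × 1 × 50 mm) inside the cup, 120° apart. This matters most, because without stationary obstacles a bolus can rotate with the paddle and remain unmixed.
2. Retain the standard paddle, since the roughly 1 mm gap helps break the bolus. Verify free movement and adhesion in warm acid. Hard particles may cause jams.
3. Reject the first three boluses to let salivation and chewing stabilise.
4. Divide 3.1 g by the dry matter fraction to obtain the bolus mass. Add water to 25% solids, then dilute 1:1 with gastric fluid, reaching pH 3. This equalises concentration.
5. Record every second for 120 minutes at 120 rpm and 37 °C, so that brief events are captured. Randomise triplicates to guard against drift.
6. Use final baselines for comparison only, because baffles affect calibration. Preserve spikes, which probably reflect trapped fragments and track disintegration qualitatively.
7. Inspect the paddle for lumps during a pilot, and wet-sieve bicarbonate-neutralised digests that day, because these settings have not been widely tested.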